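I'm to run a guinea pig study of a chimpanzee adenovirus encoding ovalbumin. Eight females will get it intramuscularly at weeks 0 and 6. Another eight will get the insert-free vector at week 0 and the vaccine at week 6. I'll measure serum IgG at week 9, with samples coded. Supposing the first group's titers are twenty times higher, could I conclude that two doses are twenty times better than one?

That would require my second group to represent animals vaccinated just once. Yet they will already have met the delivery vehicle when their only real dose arrives. Anything that remembers a dummy treatment may respond differently to the real one, and a gap between groups can then grow because the control has fallen.

Here the memory would be immunity to the vector, which could limit how much ovalbumin the week 6 injection delivers. If it cut the control titers fivefold, my twentyfold advantage would be only fourfold over a true single dose. I might dismiss a perfectly useful one-visit schedule.

In mice, earlier adenovirus type 5 usually weakens or abolishes antibody and CD8 responses to an antigen later encoded by that vector, so an empty-vector comparator tends to exaggerate the prime's benefit. Even there labs disagree, and antibodies occasionally rise. With another vector and another species, I have only a suspicion, and need to test it.

I'll add guinea pigs given buffer at week 0 and vaccine at week 6, matching volume and route, and make them the primary comparator. Subtracting their mean log titer from the two-dose group's answers my question. Subtracting it from the empty-vector group's, with a two-sided confidence interval, estimates what the vector did. Any later T cell or protection readout will need its own estimate.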